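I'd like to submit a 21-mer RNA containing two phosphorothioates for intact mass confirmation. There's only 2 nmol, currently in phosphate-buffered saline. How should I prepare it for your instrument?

Desalt it first, because sodium and phosphate suppress ionization and spread the signal across adducts. Your 2 nmol (about 13 µg) is plenty, as oligonucleotide LC-MS usually needs only 10–100 pmol per injection. I'm assuming negative-ion electrospray, so check the facility's required volume before diluting.

I'd process 500 pmol and keep the rest frozen. Wet a small C18 spin column with 50% acetonitrile, equilibrate with 0.1 M triethylammonium acetate at pH 7, and load the RNA in that buffer. Wash three times with buffer and once with water, then elute with 50% acetonitrile. Evaporate without heat and redissolve in 30 µL of RNase-free water, giving roughly 10–15 µM. Check the absorbance at 260 nm before discarding the washes, and submit it cold in low-binding polypropylene, since glass contributes sodium.

If the sample is dilute, a 3 kDa centrifugal filter is convenient: exchange three times into 100 mM ammonium acetate, then twice into water. For MALDI, a C18 pipette tip and about 50 pmol will do. If the facility desalts online, simply diluting an aliquot in water may suffice.

Include the sequence, end groups, modifications, concentration, and calculated average and monoisotopic masses. Each phosphorothioate adds 16 Da, so a peak 16 Da low suggests desulfurization, while +22 and +38 are sodium and potassium adducts. Up to four closely spaced LC peaks with identical mass are normal phosphorothioate diastereomers.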